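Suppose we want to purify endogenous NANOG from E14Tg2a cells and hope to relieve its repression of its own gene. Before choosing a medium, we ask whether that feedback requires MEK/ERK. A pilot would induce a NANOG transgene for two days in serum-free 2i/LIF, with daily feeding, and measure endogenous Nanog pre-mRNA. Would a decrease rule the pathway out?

A decrease develops under whatever signaling occurs between feeds, so excluding ERK requires suppression throughout. In 2i, phospho-ERK returns after roughly 8 hours, leaving 24 − 8 = 16 hours uncovered daily. With 1 µM PD0325901 alone in serum/LIF, that gap closes, and autorepression disappears. Since laboratories disagree on this pattern, measure the gap locally by blotting phospho-ERK and total ERK at 2 and 24 hours in both media and plain serum/LIF. We should therefore run the pilot in serum/LIF with and without PD0325901, adapting for two passages and including uninduced controls in each.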